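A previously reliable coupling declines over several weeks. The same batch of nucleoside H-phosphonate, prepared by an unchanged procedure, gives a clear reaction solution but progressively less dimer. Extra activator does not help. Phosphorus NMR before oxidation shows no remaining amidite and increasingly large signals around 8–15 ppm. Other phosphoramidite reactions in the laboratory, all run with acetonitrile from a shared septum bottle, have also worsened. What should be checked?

Check the shared acetonitrile for water first. A repeatedly punctured septum admits moisture, and signals at 8 to 15 ppm fit H-phosphonate-type products of amidite hydrolysis. Extra activator cannot help once the amidite has been consumed.

1. Repeat a small coupling using freshly opened anhydrous acetonitrile throughout, including for coevaporations and stock solutions. Recovery all but confirms the cause. If Karl Fischer titration is available, look for less than 30 ppm water.

2. If it still fails, run phosphorus NMR on the amidite alone in dry solvent. It should show essentially only the pair of signals near 150 ppm. Replace degraded stock, and always warm bottles before opening.

3. If the amidite is sound, look for other moisture sources. Coevaporate the H-phosphonate three times, since its salts can absorb water during storage, use freshly dried activator, and check the inert gas supply.

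Discard any amidite or activator solutions made from the suspect bottle. A stalled reaction that has not been oxidized can often be rescued with fresh amidite, because the first charge has already consumed the water.

To prevent a recurrence, use small, dated bottles and keep working solvent over freshly activated 3 Å sieves for at least a day before use.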